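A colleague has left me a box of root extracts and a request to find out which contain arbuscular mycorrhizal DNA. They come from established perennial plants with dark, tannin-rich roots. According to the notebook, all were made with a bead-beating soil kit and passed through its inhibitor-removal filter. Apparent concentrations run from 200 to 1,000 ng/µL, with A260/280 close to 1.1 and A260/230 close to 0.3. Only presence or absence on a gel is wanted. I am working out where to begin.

The inhibitor-removal filter is the detail that matters here. After that treatment, whatever still absorbs ultraviolet light may be harmless to Taq at working dilution. If I predicted empty lanes from these ratios, I could spend days replacing usable DNA. Switching to CTAB might even give me slightly nicer numbers and no product.

So I will amplify first. Dividing each reading by 20 gives dilutions of 10–50-fold. That probably leaves less than the nominal 20 ng/µL, but a short ribosomal target has many copies. Each 25 µL reaction gets 2 µL of template and 1 µM each of AMV4.5NF and AMDGR. I will run 35 cycles, with 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.

An extract passes if it gives a clear band near 300 bp and my water control is blank. Otherwise I will vary the template in both directions and use a spike of amplifiable DNA to check for inhibition. The evidence for this is thin beyond colonised coffee roots, so I will read negatives cautiously.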